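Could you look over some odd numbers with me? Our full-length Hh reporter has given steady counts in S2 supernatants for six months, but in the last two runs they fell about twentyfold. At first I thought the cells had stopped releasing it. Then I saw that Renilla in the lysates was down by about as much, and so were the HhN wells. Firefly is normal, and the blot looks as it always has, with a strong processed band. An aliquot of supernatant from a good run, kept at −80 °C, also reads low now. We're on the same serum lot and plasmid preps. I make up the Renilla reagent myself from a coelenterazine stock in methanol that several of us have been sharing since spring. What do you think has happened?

Your coelenterazine has most likely oxidised. Every Renilla sample has dropped, including the frozen one that used to read well, while the blot shows normal protein and firefly uses a different substrate. Months of opening a shared tube let in plenty of air, light and moisture.

Make a stock from fresh powder, or borrow some commercial Renilla reagent, and compare it with the old one on your frozen supernatant. If the counts return, you have your answer. If they don't, remake the assay buffer and check its pH. After that, check the reader's Renilla gain, filter and timing, and add reagent by hand to rule out a blocked injector if you use one.

Dissolve the new stock in acidified methanol and keep it in tightly sealed, single-use aliquots in the dark at −80 °C. Dilute it on the day, and put an aliquot of a good supernatant on every plate so you spot any drift early.

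If you saved samples from the last two runs, reread them with fresh reagent. Otherwise repeat those runs, as a correction factor won't be reliable.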